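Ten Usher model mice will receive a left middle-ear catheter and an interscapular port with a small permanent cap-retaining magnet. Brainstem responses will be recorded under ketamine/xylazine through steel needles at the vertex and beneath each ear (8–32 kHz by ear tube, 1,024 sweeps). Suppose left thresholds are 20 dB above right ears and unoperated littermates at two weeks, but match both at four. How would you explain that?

The loss is confined to the operated side and resolves, which points to something temporary in that ear. The Usher genotype would affect both ears, and the littermates control for age.

The magnet sits fairly near steel electrodes, but a static field induces no voltage in stationary leads. Any signal from breathing movement would be slow and unrelated to stimulus timing, so filtering and averaging 1,024 sweeps would suppress it. The magnet is also present for the right-ear recordings and still there at four weeks, so it cannot reasonably account for this pattern.

Opening the middle ear commonly leaves fluid, blood and swollen mucosa, which damp the eardrum and ossicles. That can readily cost 20 dB and clear over several weeks, whereas hair-cell loss would persist. Otoscopy at two weeks could confirm an effusion.

The most likely explanation is a temporary conductive loss from surgery, with no detectable lasting threshold penalty from the catheter at 8–32 kHz. Four weeks is the better time to assess treatment effects.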